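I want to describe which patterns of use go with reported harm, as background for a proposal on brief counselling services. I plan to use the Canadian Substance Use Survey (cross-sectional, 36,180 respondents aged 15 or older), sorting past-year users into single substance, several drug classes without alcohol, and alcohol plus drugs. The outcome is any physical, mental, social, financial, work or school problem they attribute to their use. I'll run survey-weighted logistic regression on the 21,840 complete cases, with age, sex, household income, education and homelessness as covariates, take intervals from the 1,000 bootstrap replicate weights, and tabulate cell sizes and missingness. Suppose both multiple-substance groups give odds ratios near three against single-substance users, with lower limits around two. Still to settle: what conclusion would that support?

The steps that look like bookkeeping deserve a check, starting with the grouping. Sorting people by number of substances also sorts them by which substances they use and how heavily. Your reference group will probably be mostly alcohol-only drinkers, many of them light, and each added substance gives another thing to attribute a problem to. That could explain much of the association. It would undermine a claim that combining substances causes harm, but you are describing who reports harm, and those problems count either way.

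The complete-case filter also selects people, possibly dropping those reluctant to disclose income or drug use. However, the fall from 36,180 to 21,840 includes ineligible non-users, so it isn't all missing data. To erase an odds ratio of three, exclusion would have to depend strongly on use pattern and harm jointly, beyond your covariates. That is unlikely, and your missingness table will show how much room there is for it.

The result would support the conclusion you need: among past-year users in the surveyed Canadian population, those using multiple substances, with or without alcohol, have about three times the adjusted odds of reporting use-related harm compared with single-substance users, with intervals indicating at least roughly doubled odds. That makes them a reasonable priority for screening and offers of brief counselling. Give the weighted percentages alongside, since odds ratios exceed prevalence ratios for common outcomes. It would not establish causation, rank the two multiple-substance groups, or show that counselling works.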